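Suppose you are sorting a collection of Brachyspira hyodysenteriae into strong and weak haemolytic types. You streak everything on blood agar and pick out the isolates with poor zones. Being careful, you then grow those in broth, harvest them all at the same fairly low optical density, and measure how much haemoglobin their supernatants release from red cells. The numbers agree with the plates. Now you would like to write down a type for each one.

What have you actually shown? You know they are weak at that point in growth. Let the cultures thicken, and one of them may draw level with your strong reference. No amount of replication at the first density would have warned you.

So harvest twice, at OD600 0.25 and about 0.55, using independent cultures and matched strong and weak controls. Put the supernatants on washed sheep cells. Subtract the sterile broth absorbance from both the sample and the detergent control, divide the first by the second, and multiply by a hundred. Dilute anything that saturates. Then compare with the reference at each density, allowing for multiple comparisons and control scatter.

An isolate earns the label weak by staying clearly lower both times. If it catches up, call it strong in capacity and flag the density dependence. Be especially curious about candidates outside the known weak lineage, though only the assay can relabel them.

We don't know the mechanism or how common this is. Even 0.55 is provisional, so keep sampling if activity is rising.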